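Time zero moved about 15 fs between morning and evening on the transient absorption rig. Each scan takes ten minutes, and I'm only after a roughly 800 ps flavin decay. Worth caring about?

No. A 15 fs shift is about 0.002% of an 800 ps lifetime, and if the drift was steady, it amounts to a fraction of a femtosecond per scan. That is good stability for a transient absorption rig, so average your scans as usual and carry on. It would only matter if you later wanted to fit components around 100 fs or faster.

At 800 ps, your accuracy depends much more on keeping the pump and probe overlapped along the whole delay stage, and on scanning far enough to pin down any offset, ideally 3 to 4 ns.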